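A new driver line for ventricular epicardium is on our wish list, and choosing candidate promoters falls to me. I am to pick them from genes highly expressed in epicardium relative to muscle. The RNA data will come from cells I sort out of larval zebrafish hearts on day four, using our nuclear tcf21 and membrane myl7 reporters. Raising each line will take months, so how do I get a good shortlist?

The promoters can only be as good as the cells I sequence. Some ventricular epicardial cells weakly display the myocardial reporter, so a tidy single-colour gate would drop part of my target. It would probably favour the outflow tract too, and I could spend months raising a driver for the wrong region.

My first booking is therefore the confocal, to map epicardial cells with both signals in intact day-four hearts. Then I will set sorter gates from reporter-free and single-reporter hearts, and look at myocardial fluorescence throughout the live tcf21-positive singlets. Cells with only the myl7 reporter will be my muscle sample.

Accepting double positives keeps the ventricular cells, but I cannot assume the purity matches that of a narrow gate. I will compare the fractions for wt1a, postnb and aldh1a2 versus myh7 and ttn.2, remembering that slight carryover would escape notice.

If the map puts the double positives in ventricular epicardium, they stay in, and I will pick promoters once gross contamination is excluded.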